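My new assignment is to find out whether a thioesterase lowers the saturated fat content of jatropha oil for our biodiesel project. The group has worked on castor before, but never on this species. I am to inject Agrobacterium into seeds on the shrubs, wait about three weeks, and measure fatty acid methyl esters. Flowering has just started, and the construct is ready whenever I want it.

I should first compare several injection ages and choose by how many expressing seeds reach harvest. Castor shows why I cannot simply start when endosperm appears. Its seeds almost all abort within 20 days if injected 20–30 days after pollination. They are best treated near day 40, during their fastest oil synthesis, and even dilute bacteria and a pressure vent leave 50–60% lost.

That date may not transfer to jatropha. I will label flowers, open fruits at intervals, and find when oil content climbs most steeply. Then I will inject empty vector and construct just before, during and just after that stage. I can begin with an optical density of 0.2 and a second hole in each seed, adjusting the volume to fit.

Every batch must run the entire three weeks, because a seed alive on day five may still fail. I will keep the earliest age that yields enough expressing survivors. Dividing my sample target by the proportion of injected fruits that both survive and express will then give me the size of the main experiment.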